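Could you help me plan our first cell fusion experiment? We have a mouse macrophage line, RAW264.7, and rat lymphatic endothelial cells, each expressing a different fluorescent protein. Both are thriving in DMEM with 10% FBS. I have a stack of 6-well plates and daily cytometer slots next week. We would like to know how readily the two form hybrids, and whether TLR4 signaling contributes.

Your most important choice is the medium. The one that keeps your stocks thriving will leave too little fusion to inhibit. Withdrawing serum should raise double-positives from a percent or two to a few tens of percent, possibly by mimicking tissue stress, although that explanation is unproven.

1. Combine 50,000 macrophages with 125,000 endothelial cells per well in 2.5 mL of DMEM with 5% FBS, and let them settle overnight.
2. Remove the serum with three washes of DPBS lacking calcium and magnesium.
3. Add low-glucose DMEM supplemented with 10 mg/mL fatty-acid-free, low-endotoxin BSA. Keep serum and endothelial supplements out for five days.
4. Give matched wells 10 µM TAK-242 or vehicle. Blocking TLR4 should remove about three quarters of the signal. Keep another set in 10% FBS as your baseline.
5. Each day, report double-positives as a percentage of live single cells bearing the endothelial tag.

Phagocytosis can inflate this number, so monitor death in starved monocultures, pool monocultures at harvest for background, and look for evenly dual-labeled cells with multiple intact nuclei. Your result will describe fusion capacity under stress and cannot give its rate in tissue.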